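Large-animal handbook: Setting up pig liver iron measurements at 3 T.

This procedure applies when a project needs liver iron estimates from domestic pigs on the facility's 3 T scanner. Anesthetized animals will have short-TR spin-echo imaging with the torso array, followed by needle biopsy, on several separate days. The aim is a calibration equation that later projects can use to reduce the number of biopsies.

An equation built on liver/muscle without testing it may pass avoidable error to every later project. Muscle division worsens the biopsy fit in minipigs at TE 12 ms, TR 300–1000 ms and up to 34 mg/g dry tissue. That is known for a 1.5 T body-coil setup, and either measure could win at 3 T.

1. Fix the timing, coil and gain, and image a phantom each day, because raw intensity is only useful on a steady scale.
2. Measure 10 × 10 mm regions of liver and paraspinal muscle on one slice. Avoid vessels and artifacts, which distort the means.
3. Fit ln(biopsy iron) to liver signal and to the ratio separately, at the intended TR and iron range, because both can affect which measure is better.
4. Compare prediction errors with one whole pig withheld at a time, since its repeat scans would flatter the fit.
5. Plot both tissues by day, because shared shifts are what division cancels.
6. Adopt liver signal if it predicts better and scaling is stable. Adopt the ratio in all other cases.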